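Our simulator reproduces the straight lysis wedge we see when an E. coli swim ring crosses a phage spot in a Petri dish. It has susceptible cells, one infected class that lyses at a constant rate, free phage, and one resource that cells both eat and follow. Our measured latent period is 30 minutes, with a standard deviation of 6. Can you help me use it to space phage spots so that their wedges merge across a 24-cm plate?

Rebuild the model before optimizing spacing. Real wedges can close as uneaten attractant pulls their flanks inward, leaving narrow traveling infections. Your single infected class and single resource can each conceal this.

Give nutrient and attractant separate equations. Use L ≈ 1/CV² sequential infection stages; your CV is 6/30, so L is 25. Fit chemotactic strength and bacterial diffusion to front speed, then check predicted shapes against one spot filmed for about 48 hours on a 24-cm plate. Finally, test a two-spot prediction without refitting, since even merged gaps may close.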